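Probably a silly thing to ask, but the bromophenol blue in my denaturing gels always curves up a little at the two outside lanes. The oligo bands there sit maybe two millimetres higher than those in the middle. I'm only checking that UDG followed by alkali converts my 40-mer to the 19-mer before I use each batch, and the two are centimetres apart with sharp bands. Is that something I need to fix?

No, you don't need to fix it. A two millimetre shift cannot confuse a 40-mer with a 19-mer when the bands are sharp and centimetres apart, so your batch check is perfectly sound.

What you're seeing is ordinary smiling. The edges of the gel lose heat faster than the middle, so the outside lanes run slightly cooler and slower. The dye and the oligos are affected together, and it doesn't alter how much of the DNA is in each band.

Keep judging each batch by loss of the 40-mer and appearance of the 19-mer, with an untreated sample in the neighbouring lane. If you want a number and the oligo is end-labelled, divide the product signal by the sum of product and full-length signal in the same lane, using an unsaturated image. The curve makes no difference as long as each box encloses its whole band.

It would only start to matter if you needed to distinguish fragments differing by one nucleotide, or by their end groups, across distant lanes. For that, or for a tidier figure, use the central wells, put loading buffer in the empty ones and lower the power a little. For your current check, carry on as you are.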